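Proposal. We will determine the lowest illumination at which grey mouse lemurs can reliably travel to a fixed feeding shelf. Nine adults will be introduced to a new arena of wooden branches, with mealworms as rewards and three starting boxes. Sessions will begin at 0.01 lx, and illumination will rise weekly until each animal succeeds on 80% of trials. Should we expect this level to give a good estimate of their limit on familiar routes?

Review. In this ascending series, the animals meet the poorest conditions when they know the least. The first level they pass must therefore be good enough for learning the task as well as performing it. Those requirements can differ, since stored knowledge can substitute for perception only after it has been acquired.

A lemur might need a fairly clear view to work out which branches lead to the shelf, and much less light to retrace them. If so, the estimated threshold will be too high, and the species' ability on familiar routes will be understated.

There is tentative support for such a gap in Egyptian fruit bats. Naive individuals may fail to learn a perch's location in dim light that serves them adequately after lit training, probably because they memorise the room by sight. Mouse lemurs have excellent night vision and may show no gap at these levels, so this needs a direct check. Return each successful animal to the levels it failed. Passing them now would show that the first estimate included a learning requirement.

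For the main measurement, I would teach the route first, under moderate light in which the lemurs forage readily, to 80% success on two consecutive days. Then step the illumination down with the branches untouched, allow retraining at each level, and report the lowest at which each animal regains criterion.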